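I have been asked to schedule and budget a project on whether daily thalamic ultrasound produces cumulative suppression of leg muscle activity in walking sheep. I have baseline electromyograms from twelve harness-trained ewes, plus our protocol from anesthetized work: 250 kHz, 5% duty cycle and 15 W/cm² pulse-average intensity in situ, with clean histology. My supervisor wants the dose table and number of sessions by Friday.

I cannot fill in that table yet. Clean histology says nothing about awake tolerance, and most of these ewes may toss their heads at 15 W/cm², spoiling the recordings. I will first book ten-second test sonications for each ewe, lowering the intensity and retesting until she remains calm. My provisional entry will be a third of our setting, about 5 W/cm². That estimate is thinly supported, so individual results will replace it. Suppression can still be detected there, but I should budget enough sessions to resolve a few percent.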